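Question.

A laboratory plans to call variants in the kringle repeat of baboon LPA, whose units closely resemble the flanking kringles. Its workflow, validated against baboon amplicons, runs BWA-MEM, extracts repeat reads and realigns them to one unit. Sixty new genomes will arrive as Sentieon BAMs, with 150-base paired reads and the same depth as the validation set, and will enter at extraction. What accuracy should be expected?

Model answer.

Depth is the obvious concern for variants carried by few copies, but it matches that of the validation set.

More important is that the samples join a tested procedure partway through, after a different process has decided which data go forward. When an early step sorts ambiguous items and only one pile is kept, later steps inherit its choices. They can rearrange that pile, but cannot retrieve anything from the others.

Here the genome alignment divides reads between the repeat and its flanking kringles. True repeat reads placed outside are lost, weakening real variants. Flanking reads placed inside are forced onto the unit, where their differences resemble mutations. Accuracy may therefore fall, and artifacts could be reported as baboon diversity. This happens in human KIV-2. In baboons it is a suspicion, and no figure can be predicted.

Full marks require stating that realignment to one unit does not erase the initial alignment, even when one aligner reimplements the other. The laboratory should obtain raw reads, or group each entire BAM by read name and convert it to paired FASTQ. It should then remap everything to the whole genome with the validated aligner, version, options and reference before extracting. The delivered alignments are acceptable only if a subset processed both ways gives matching calls.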